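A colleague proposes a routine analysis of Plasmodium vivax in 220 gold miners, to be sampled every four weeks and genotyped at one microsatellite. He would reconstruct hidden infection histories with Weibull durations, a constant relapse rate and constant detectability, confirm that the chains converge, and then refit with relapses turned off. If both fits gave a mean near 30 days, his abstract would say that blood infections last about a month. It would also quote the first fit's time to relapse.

The proposed checks would not support that abstract. This model consistently underestimates blood-stage duration in simulated vivax cohorts with one genotyped locus, and it also puts relapses too early. Converged chains do not demonstrate accuracy, and the fit without relapses could agree simply by being short as well.

What is missing is a comparison with known values. He should generate a few artificial cohorts with a true mean of 30 days and a few with about 90, keeping the miners' visit schedule, detectability and fitted Weibull shape. He should then refit under his existing priors and compare both duration and relapse time with the inputs. The 90-day cohorts deserve most attention, because they show whether three-month infections could pass for much briefer ones.

Accurate recovery at both settings would justify his wording. Large errors in both directions would require calling the quantity poorly identified, without a bound. If the refits undershoot, even his upper credible limits could be far too low. He should then write "probably at least a month on average" and qualify the relapse time likewise.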